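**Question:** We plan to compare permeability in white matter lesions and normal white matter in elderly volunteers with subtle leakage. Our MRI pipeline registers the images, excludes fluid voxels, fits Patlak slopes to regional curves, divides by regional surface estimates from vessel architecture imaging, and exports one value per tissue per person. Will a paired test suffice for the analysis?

**Best answer:** Cerebrospinal fluid inflating lesion values is the common worry, but your masks already exclude it.

Comparing transfer between differently built tissues raises another, because unequal exchange areas can masquerade as unequal permeability. With raw slopes, you would report plasma volume and contrasts with and without it. You'd also check its direction, on which labs differ, and remember that wider lesion vessels can make adjustment hide real leakiness.

All of that arises when surface goes unmeasured. Your pipeline estimates it separately and divides it out, so the exported value is already an estimate of permeability and needs no plasma volume covariate. Go ahead with the paired test, and report the mean within-person difference with its confidence interval.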